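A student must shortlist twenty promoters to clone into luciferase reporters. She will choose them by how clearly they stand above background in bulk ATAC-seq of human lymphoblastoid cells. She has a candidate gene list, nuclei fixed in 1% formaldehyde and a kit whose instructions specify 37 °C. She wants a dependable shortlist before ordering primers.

**What should she change to support her shortlist?** She should tagment at 55 °C for 30 minutes. In fixed nuclei, start site enrichment rises by roughly half, helping open promoters stand out.

**Why does the kit say otherwise?** Its temperature suits native nuclei, in which heating reduces enrichment. Copying it here could leave good candidates buried in background.

**What does she risk?** She will get more mitochondrial reads and slightly fewer enhancer reads. The evidence is also narrow, so she should compare both temperatures on spare nuclei before committing.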